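A clearer torus-shaped activity pattern in recorded grid cells than in simulated ones might seem to settle which has the stronger structure. But that result comes from selecting high-activity moments. Select randomly, and simulations without oscillations win, probably because their activity peaks are noise. Treating candidates identically can still favour one of them.

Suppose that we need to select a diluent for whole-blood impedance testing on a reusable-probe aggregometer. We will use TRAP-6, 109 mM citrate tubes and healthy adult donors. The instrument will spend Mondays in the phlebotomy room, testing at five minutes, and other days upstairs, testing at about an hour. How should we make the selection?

Candidate diluents take the place of the datasets, and the age of the blood takes that of the selection rule. A comparison made only upstairs could leave Monday's work with the poorer diluent, and the reverse is also possible.

In multiple electrode aggregometry, saline with calcium is better for rested citrated blood. At five minutes its TRAP response is about 30% lower, whereas plain saline has reached its full response and seems preferable. This is unexplained and needs checking on our probe.

1. Split blood from several donors between 154 mM NaCl alone and with 3 mM CaCl₂.
2. Run the pairs at five, thirty and sixty minutes.
3. Calculate each time's mean paired difference and confidence interval.
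4. If the order reverses, assign each location its own diluent and reference range.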